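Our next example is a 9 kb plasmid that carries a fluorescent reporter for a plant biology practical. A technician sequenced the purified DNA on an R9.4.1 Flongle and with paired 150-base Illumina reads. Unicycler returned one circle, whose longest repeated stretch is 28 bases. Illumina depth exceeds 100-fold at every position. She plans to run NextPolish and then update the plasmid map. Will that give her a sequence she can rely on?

Look at that longest repeat: 28 bases, far shorter than one Illumina read. In a typical bacterial chromosome, long repeats can shelter errors from short reads. There you would run medaka before NextPolish, accepting a temporary flood of homopolymer indels so that long reads can repair those sites. On this plasmid, however, short reads can be placed unambiguously everywhere, and they cover every base deeply. Medaka has no hidden sites to rescue. So she should carry on as planned, run NextPolish on the circle, and draw her map from the result.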